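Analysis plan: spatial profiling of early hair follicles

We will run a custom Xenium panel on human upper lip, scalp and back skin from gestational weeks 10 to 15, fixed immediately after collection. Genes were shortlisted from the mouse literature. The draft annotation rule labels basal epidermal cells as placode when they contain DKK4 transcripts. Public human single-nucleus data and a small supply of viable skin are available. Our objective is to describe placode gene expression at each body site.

Replace the draft rule so that placodes are defined by clustered EDAR, FGF20 or SHH expression together with morphology. We expect DKK4 to sit at background throughout uncultured human fetal skin, despite its prominence in mouse placodes. A DKK4 rule would therefore discard genuine placodes, including those with active WNT signalling.

**Panel review.** Before ordering, we will examine raw counts and detection fractions in the human data. Each gene will be scored as average log2 fold change × (fraction of placode cells positive / fraction of interfollicular epidermal cells positive). Values above 1.5 nominate markers for confirmation in tissue. We will retain LEF1 and BMP2. We will not rely on KRT17, which lacks human placode enrichment, or SOX2, which misses the earliest dermal condensates.

**Eligible samples.** Native expression will be estimated only from uncultured specimens. Placodes are expected from about week 10 in lip, week 12 in scalp and weeks 13 to 14 in back.

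**Probe validation.** Viable skin will be divided between vehicle and 250 ng/mL WNT3A with 500 ng/mL RSPO2. Both portions will spend about 20 hours on filters at 37°C in DMEM containing 5% fetal bovine serum, then be run with the study panel.

**Presentation.** DKK4 counts will be judged against negative control probes. One figure will show embryonic mouse skin assayed with mouse probes, native human skin and both explant conditions. We anticipate high signal in mouse, background in native skin, a little after culture alone and substantially more after stimulation.

**Decision rule.** If induction is detected while native EDAR-positive placodes remain at background, we will report DKK4 as below detection. If induction is not detected, interpretation will wait until the probes and stimulation have been checked.

**Limits.** Prior evidence is narrow and comes from other platforms, so these controls will test the expectation on ours. We will not infer complete absence or lack of function, or extend the finding to adult skin or organoids.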